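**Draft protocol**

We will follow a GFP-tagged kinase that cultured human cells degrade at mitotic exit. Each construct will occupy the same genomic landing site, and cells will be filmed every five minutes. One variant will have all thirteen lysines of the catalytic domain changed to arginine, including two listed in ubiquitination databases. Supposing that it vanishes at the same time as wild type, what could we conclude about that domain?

**Comments**

Differences between insertion sites would be the usual concern, but the shared landing site removes them.

The weaker point is that one folded structure receives many alterations and returns one answer. An alteration that protects a protein can be concealed by its companions, perhaps because they impair folding and open another route to disposal.

Your variant could thus lose a controlling lysine and still vanish because of the other twelve replacements. You would then dismiss the right domain. Such masking occurs in a plant linker histone, and whether it affects this kinase needs checking.

You could conclude only that this variant is degraded. A negative block leaves its domain open, without showing that the site is there. Amend the protocol as follows.

1. Make the two database sites as single mutants and as a pair.
2. Compare every variant's abundance with wild type before mitotic exit. Treat a dim variant's disappearance as especially uninformative, and remember that a bright one may still be masked.
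3. Score the fraction of cells retaining signal at a fixed time after anaphase. Persistence in a small mutant, despite loss of the block, would reveal masking.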